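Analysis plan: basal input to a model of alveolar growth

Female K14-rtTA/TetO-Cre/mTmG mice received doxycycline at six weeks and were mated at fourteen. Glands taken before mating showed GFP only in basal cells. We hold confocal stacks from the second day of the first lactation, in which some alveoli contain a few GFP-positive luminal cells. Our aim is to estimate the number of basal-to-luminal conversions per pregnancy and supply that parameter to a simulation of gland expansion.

Every imaged mother received doxycycline, so nothing in the dataset shows what this driver does in pregnancy without it. K14-rtTA/TetO-Cre can recombine the reporter in luminal cells of pregnant mice that were never induced. This leak could explain all our small clones, and counting each as a conversion would give the model a pathway that may not exist. Neither the washout nor the virgin glands can exclude an event that happens after mating. Published evidence is limited and qualitative, so we will measure the rate ourselves.

1. We will collect never-induced females with all three transgenes on the second day of their first lactation. Fitting will wait for this group, because it determines whether there is anything to fit.

2. In both groups, we will record luminal clones per epithelial volume, clone sizes, and the labeled fraction of luminal cells.

3. We will calculate excess density as the induced mean minus the never-induced mean, with a confidence interval that treats each mouse as one replicate. Any excess is a ceiling on detected conversions, since the pulse may have labeled rare luminal cells.

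4. We will score labeled basal neighbors for each clone. Their absence favors recombination within the luminal lineage, while their presence says little if most basal cells are green.

5. If an excess remains, we will label nearly all luminal cells using K8-rtTA, with its own never-induced group, and follow ducts and alveoli separately through pregnancy. Basal input should dilute the label, whereas normal glands are expected to hold steady. Before accepting a decline, we will exclude expansion of luminal cells that escaped labeling.

The baseline simulation will have no basal input. We will add it only if an excess survives these checks, scaling for the fraction of basal cells labeled. Meanwhile, we will report the clones as probable doxycycline-independent recombination.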